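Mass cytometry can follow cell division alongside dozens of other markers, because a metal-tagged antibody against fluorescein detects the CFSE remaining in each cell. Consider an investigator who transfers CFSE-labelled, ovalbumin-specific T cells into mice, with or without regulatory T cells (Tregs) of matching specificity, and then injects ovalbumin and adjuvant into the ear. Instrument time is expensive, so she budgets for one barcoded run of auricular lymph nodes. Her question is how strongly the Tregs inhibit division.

However many markers it measures, an instrument sees only the cells present when the organ was removed. Unlike a culture well, a lymph node has an exit. Divided responders normally use it, but antigen-specific Tregs appear to hold them inside as well as slowing their division. An early sample can therefore show more responders and weaker CFSE signal in the very animals whose response is suppressed.

The essential remedy is to sample across both time and anatomy. First run a pilot with responders alone to locate early division, entry into the spleen and the fall in node numbers. Cover that interval with daily harvests, provisionally days 3, 4 and 5, allowing at least three to five animals per condition per day. Collect the auricular node, spleen, a non-draining node and, if practical, the ear.

Next, obtain absolute numbers. Count each suspension before staining and multiply its live leukocyte total by the fraction that are responders, leaving out transferred Tregs. Compare CFSE profiles at each site and time. If generation i contains Nᵢ cells, starting from i = 0, the expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ). This accounts for doubling but cannot restore emigrants, and it should be omitted when undivided or divided cells are too sparse to fit. Resolution ends by roughly nine divisions, and may end sooner with antibody detection, so late samples can understate inhibition. Test a fresh aliquot for Annexin V binding and viability, and include CXCR3 for Th1 responses, since death and impaired homing also lower counts.

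Then interpret the organs as a set. An excess of divided cells in the node, with a shortage in spleen and ear, suggests retention. Continued nodal growth while controls decline suggests delayed exit. Reduced proliferation is supported by less dilution, smaller counts across sites and unchanged apoptosis.

Retention has been deduced from cell distributions in just one infection model, and its timing and size may differ with adjuvant. A reasonable but untested check is to treat both conditions with the egress blocker FTY720 daily, beginning just before immunization. Provided divided responders are nearly absent from the spleen, any remaining proliferation deficit is unlikely to reflect egress.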